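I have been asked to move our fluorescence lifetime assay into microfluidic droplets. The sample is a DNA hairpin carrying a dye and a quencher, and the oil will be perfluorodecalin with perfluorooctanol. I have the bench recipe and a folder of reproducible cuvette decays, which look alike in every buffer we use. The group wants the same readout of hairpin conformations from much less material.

I will begin at 150 mM NaCl in every aqueous stream. Reusing a low-salt bench recipe is tempting, but in this oil it can distort a hairpin's decay even when cuvette decays ignore salt entirely. The interface is the likely cause, and adding salt can remove the effect. That concentration has only narrow support, so I will compare lifetimes and amplitudes between droplets and a cuvette in identical buffer. If they differ, I will raise the salt in both until they agree, with a better-passivating surfactant as my fallback.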